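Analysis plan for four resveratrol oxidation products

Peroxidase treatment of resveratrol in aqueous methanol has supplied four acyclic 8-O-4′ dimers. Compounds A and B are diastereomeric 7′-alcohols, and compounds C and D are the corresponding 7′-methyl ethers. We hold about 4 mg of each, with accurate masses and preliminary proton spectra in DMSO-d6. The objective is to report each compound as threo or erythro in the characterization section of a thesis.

Assignments will rest on carbon shifts within each pair. We will not use J(7′,8′) in DMSO-d6, because both alcohols are expected slightly above 6 Hz, where erythro is readily mistaken for threo. Couplings also fail for 7′-ethers, and ROE correlations distinguish neither kind of pair.

1. We will acquire carbon spectra in DMSO-d6 with matched temperature, concentration and referencing, resolving differences of a few tenths of a ppm.

2. We will identify C-7′ and C-8′ by HSQC and HMBC. Peak order is an unsafe guide because it reverses between alcohols and ethers.

3. We will subtract the shifts of B from A, and of D from C. In each pair, the member with both carbons further downfield will provisionally be threo. The expected difference is about 0.5–1 ppm.

4. We will consult reference values only for the same solvent and substituent. In DMSO-d6, the alcohols should fall near 76 ppm for C-7′ and 83–84 ppm for C-8′. Acetone can move erythro signals beyond the DMSO threo values, so mixing solvents could invert the answer. Isobutyl ether values will not serve as standards for our methyl ethers.

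5. We will rerun A and B in acetone-d6, expecting approximately 7 Hz for threo and a little under 6 Hz for erythro. The coupling will be taken from the H-8′ doublet, because H-7′ may carry an extra hydroxyl splitting of about 5 Hz.

6. We will accept the assignment if the larger acetone coupling and the downfield carbons belong to the same compound. It will remain tentative if the criteria conflict or only one member of a pair gives usable spectra.

The acetone check has a narrow basis for alcohols and is untested for ethers, so C and D will be described as assigned by carbon shifts alone. All configurations will be reported as relative and without crystallographic confirmation.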